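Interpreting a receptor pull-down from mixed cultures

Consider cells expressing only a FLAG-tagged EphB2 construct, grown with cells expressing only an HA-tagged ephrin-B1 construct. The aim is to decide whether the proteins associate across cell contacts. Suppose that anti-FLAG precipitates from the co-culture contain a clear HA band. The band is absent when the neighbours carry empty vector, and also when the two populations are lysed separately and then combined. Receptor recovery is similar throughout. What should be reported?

A mixed culture needs a further arm when its result is negative and is about to be read as binding within one cell only. Overexpressed β8 integrin in HEK-293T cells, for example, recovers detectable Nrp1 from neighbours only if its own cells express Nrp1 too. Unquantified blots of that single pair cannot tell us how common such behaviour is. Faced with a blank, one therefore adds partner to the bait cells and gives the neighbours a distinguishable version.

Here, however, the ordinary mix already gives a band, so there is no negative to explain. Only the neighbours were transfected with the HA construct. The clean empty-vector lane shows that the signal depends on that construct, and the clean combined-lysate lane argues against association after the cells were broken open. Similar receptor recovery means that neither control is blank for lack of bait.

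The conventional design is sufficient. Normalize the HA signal to precipitated FLAG, show both controls beside it, and report evidence for a trans complex without adding ephrin-B1 to the receptor cells.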